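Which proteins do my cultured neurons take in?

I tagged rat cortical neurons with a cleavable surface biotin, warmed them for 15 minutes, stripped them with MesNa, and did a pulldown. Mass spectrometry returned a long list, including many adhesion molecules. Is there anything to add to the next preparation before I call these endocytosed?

Measure a labeled, never-warmed, stripped control alongside your uptake, because surface biotin that survives stripping looks internalized. Uptake varies, as do residuals (below 0.1% to roughly 2% in HeLa). With residual r and background-corrected uptake f as fractions of unstripped signal, contamination is r(1 − f)/[f + r(1 − f)].

If that matters, mask intact, stripped, quenched neurons with free streptavidin (25–50 µg/mL, 30 minutes, on ice), then wash thoroughly before lysis. Subtract an identically processed never-warmed control from each peptide. Results differ among labs, so check that masking spares internal staining and erases surface staining.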